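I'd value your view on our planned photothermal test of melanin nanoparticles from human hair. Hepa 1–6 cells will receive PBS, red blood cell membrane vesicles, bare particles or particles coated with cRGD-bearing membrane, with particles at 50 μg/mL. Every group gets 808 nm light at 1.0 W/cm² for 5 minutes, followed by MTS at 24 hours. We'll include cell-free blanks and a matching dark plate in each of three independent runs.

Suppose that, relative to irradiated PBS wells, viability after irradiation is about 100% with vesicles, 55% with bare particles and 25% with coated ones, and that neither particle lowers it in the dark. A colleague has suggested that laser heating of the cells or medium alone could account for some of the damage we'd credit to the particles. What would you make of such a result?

I'll first estimate what the laser can do alone. Five minutes at 1.0 W/cm² delivers 300 J/cm², but water absorbs only about 2% per centimetre at 808 nm. That gives roughly 1 to 2 °C of warming before any heat loss, and unpigmented cells add little absorption. Killing cells this quickly needs temperatures in the mid-forties or above.

I also notice that the reference wells are irradiated, so any damage from light alone is already in the 100% baseline. Comparing irradiated with dark PBS wells will show it directly, and I expect little difference.

Could melanin distort the MTS reading? It absorbs at 490 nm, but cell-free blanks containing particles largely cover that. Extra pigment retained by cells would raise apparent viability, so it would not create this drop.

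I'd therefore read the result as light-dependent killing by the particles, consistent with photothermal heating, with about 45% loss of viability for bare particles and 75% for coated ones. Laser heating alone doesn't explain it. The coating's advantage plausibly reflects greater binding or uptake, although crediting cRGD specifically would need particles coated with membrane lacking it, or competition with free cRGD.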